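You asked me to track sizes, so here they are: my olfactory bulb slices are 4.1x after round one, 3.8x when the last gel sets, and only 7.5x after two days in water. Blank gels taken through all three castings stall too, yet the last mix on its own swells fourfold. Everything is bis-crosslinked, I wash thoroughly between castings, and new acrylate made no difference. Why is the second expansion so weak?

Most likely your earlier networks are restraining the last one, through bonds between them or excess crosslinker. The stalled blanks rule out tissue, and the last mix only shows that it can swell when unrestrained.

Some bis reacts at only one end, leaving attached vinyl groups that survive washing and bond to the next gel. Quench both the first and neutral gels in 0.2% each APS and TEMED in monomer-free water for 2.5 hours at 37 °C. Wash twice for 30 minutes, warm then at room temperature, to remove initiator.

Quenching may not be enough, but test it before reducing bis, which weakens gels. Then try about 0.075% in the first gel and 0.04% in the neutral and final gels.

Less likely, the last monomer mix is setting before it penetrates. Use thin gels, two cold 30-minute soaks and about 0.025% each APS and TEMED, then cure under nitrogen.

To distinguish these, run blanks with and without quenching, then add lower bis, longer soaking, or both, aiming for about 15x.

If they still stall, crosslink the first two gels with DHEBA and cleave it with 0.2 M NaOH for an hour after the final bis gel sets, staining afterwards.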